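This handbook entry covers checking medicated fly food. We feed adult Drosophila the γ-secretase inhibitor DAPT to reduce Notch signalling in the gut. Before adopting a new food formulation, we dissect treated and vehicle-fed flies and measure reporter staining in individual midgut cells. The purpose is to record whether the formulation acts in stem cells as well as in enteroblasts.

Run this check in E(spl)mβ-lacZ flies, which report weak Notch activity in stem cells and strong activity in enteroblasts. With Su(H)GBE-lacZ, untreated stem cells already read as background, so effective and ineffective food would look alike in that population.

1. Include reporter-free flies in each staining session, because the signal of interest lies close to background.
2. Prepare a Notch RNAi reference using Dl-Gal4 and temperature-sensitive Gal80, transferring adults from 18°C to 29°C for up to seven days. Loss of the stem cell signal establishes its Notch dependence. Keep temperature and reporter copy number equal across groups.
3. Assign progenitors by Delta staining, because β-galactosidase occurs in both types.
4. Measure within eroded three-dimensional masks, and check that untreated stem cells away from enteroblasts have signal. Otherwise, losing bright neighbours could mimic inhibition.
5. Subtract the corresponding reporter-free median from each cell's mean. Plot vehicle, drug and RNAi values together so that partial inhibition is visible.
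6. Sample again later before rejecting a formulation, because β-galactosidase persists after transcription stops. Establish the timing with your own flies.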